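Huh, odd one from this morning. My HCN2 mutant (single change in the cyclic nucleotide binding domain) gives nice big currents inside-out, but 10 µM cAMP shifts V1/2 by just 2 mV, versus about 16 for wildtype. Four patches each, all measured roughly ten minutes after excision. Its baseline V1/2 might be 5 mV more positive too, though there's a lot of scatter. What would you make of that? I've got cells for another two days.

My best bet is that you've lowered cAMP affinity. Although 10 µM saturates wildtype, a single binding-site change can cost a thousandfold, as R591E roughly does. The next possibility is that cAMP binds but no longer promotes opening. Less likely, the channel is already partly facilitated, either intrinsically or by retained cellular cAMP. I wouldn't lean on that 5 mV yet, given four patches and the much larger shifts that rundown causes.

Tomorrow, measure V1/2 in zero, 10 µM, 100 µM and 1 mM cAMP, then washout, all within each patch. Check the pH of the top solution, wait for two baseline curves to agree, and keep pulses long enough to approach steady state. If patches are short-lived, go straight to 1 mM. Watch deactivation too, since slower tails are a sensitive sign of cAMP action.

A full shift at high concentration points to weaker binding, while a small shift that plateaus suggests impaired coupling. No shift leaves both open and would eventually need a binding assay.

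Use the second day to fill in the curve if it responds. Otherwise, interleave mutant and wildtype baselines at matched times after excision. A mutant that stays more positive despite prolonged washing, with kinetics like cAMP-bound wildtype, would suggest intrinsic facilitation.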